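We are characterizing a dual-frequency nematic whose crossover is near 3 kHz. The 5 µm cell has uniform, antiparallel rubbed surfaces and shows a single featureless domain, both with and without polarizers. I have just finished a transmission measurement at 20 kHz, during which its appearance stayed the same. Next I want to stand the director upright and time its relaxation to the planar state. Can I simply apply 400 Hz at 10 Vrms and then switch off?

Yes, apply 400 Hz directly, wait for the transmission to settle, and start timing at switch-off. Low-frequency drive becomes unreliable when it must erase a metastable disclination grid, as in some patterned cells, because the grid can partly recover afterward. That calls for first sweeping down through the crossover to destabilize the lines. Your uniformly rubbed cell holds one defect-free domain, so it has no such structure to recover. Positive dielectric anisotropy will raise the director, and the surface anchoring and elasticity will bring it back to planar.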